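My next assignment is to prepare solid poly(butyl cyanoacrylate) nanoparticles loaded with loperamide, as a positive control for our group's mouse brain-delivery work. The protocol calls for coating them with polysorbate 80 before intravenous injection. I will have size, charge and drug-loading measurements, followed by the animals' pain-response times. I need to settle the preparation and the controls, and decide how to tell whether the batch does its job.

The coating makes me pause briefly, because I know a setting where it defeats its purpose. On siRNA polyplexes made from PEI or nylon-3, 0.1% polysorbate 80 followed by ApoE shuts down uptake in serum-free glioma cells, although a gel shows extra ApoE. With those materials I would omit it and choose by uptake and knockdown.

My particles, though, are solid polymer carrying a small drug. They are not complexes of a polycation and RNA. Polysorbate coating is established to improve brain delivery for exactly this carrier and cargo. Whatever explains the polyplex failure, it gives me no reason to alter this protocol. Removing the coat would take away the feature that makes the batch a positive control.

So my work follows the normal order.

1. I will make and load the particles according to our existing protocol, and measure the loperamide content so that I can match doses.
2. I will set aside an uncoated portion of the same batch, which keeps batch variation out of the comparison.
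3. I will coat the remainder with polysorbate 80 at the concentration and for the time specified.
4. I will check size, uniformity and charge, since I need a consistent suspension without aggregates for injection.
5. I will include the usual controls under our approved animal protocol. Uncoated loaded particles will show what the coat contributes, and loperamide solution with and without surfactant will show what happens without a carrier.
6. I will randomize the animals, record their baselines and have responses scored blind at the scheduled times.

Loperamide alone has little central effect, so longer response times with coated particles than with the controls will be my evidence that the batch works. I am keeping the polysorbate step as written.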